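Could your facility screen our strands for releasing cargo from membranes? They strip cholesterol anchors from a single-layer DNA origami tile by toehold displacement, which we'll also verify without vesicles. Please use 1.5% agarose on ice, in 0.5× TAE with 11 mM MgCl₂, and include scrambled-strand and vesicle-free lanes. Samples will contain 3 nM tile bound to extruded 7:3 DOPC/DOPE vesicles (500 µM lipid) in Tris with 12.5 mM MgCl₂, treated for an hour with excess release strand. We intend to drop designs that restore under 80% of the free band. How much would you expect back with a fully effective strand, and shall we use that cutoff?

The free band measures tile that can leave the vesicles and migrate into agarose. You want its intensity to measure how well a strand removes the anchors. This requires displacement to occur, the stripped tile to remain intact, and that tile to stop associating with the membrane.

Your vesicle-free test addresses displacement, and an hour with excess strand should be ample for an accessible toehold. Running on ice with 11 mM magnesium should preserve the origami, while the scrambled lane reveals release unrelated to sequence. Cholesterol can aggregate tiles and weaken a reference band, but the stripped, vesicle-free sample avoids that problem. None of these controls, however, shows that a tile without anchors comes off these vesicles.

Although DOPC and DOPE are zwitterionic, magnesium can bridge DNA to their phosphate groups. Some labs see origami retained on vesicles this way, while others do not. A flat tile offers a large surface over which weak contacts add up, and your buffer has 12.5 mM magnesium with no stated monovalent salt to compete. At 500 µM lipid, there is roughly ten times the outer membrane area needed to accommodate 3 nM of typical tiles. The running buffer maintains nearly the same magnesium concentration, so electrophoresis cannot be counted on to undo the adsorption. Binding to fluid membranes may prove weak, but there is a real risk that completely stripped tiles stay in the well. A perfect strand could then return far less than 80%, and you would discard good designs. I cannot give a dependable recovery figure from these conditions alone.

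Before screening, we should incubate anchor-free tile with and without your vesicles for the same hour and compare the free bands. If recovery is essentially complete, we will proceed with your 80% cutoff. If it is modestly but reproducibly reduced, we will set the cutoff at 80% of that recovery. If most tile is retained, we will add NaCl, starting around 150 mM, to weaken the bridging, and screen only once that comparison gives a strong free band. Please do not drop any designs until that ceiling is known.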